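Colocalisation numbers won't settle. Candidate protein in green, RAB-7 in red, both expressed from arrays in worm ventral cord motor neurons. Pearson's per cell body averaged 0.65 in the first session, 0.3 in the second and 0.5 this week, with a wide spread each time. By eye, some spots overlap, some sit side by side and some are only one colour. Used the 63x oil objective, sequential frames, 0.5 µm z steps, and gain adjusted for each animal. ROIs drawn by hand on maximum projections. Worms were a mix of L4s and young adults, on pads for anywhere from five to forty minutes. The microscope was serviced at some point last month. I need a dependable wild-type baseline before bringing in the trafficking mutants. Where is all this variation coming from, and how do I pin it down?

Most of the variation is probably coming from acquisition and analysis, with array expression adding scatter between animals. Pearson's on maximum projections merges spots from different depths and depends heavily on how much background each ROI includes. Gain alone shouldn't change it, but saturation and noise do. Your mix of overlapping and separate spots is plausible for endosomes.

For the jumps between sessions, suspect channel misregistration and movement first. Find the service date and image 100 to 200 nm multicolour beads. Side-by-side spots displaced in a consistent direction suggest misalignment or drift, whereas random offsets suggest vesicles moving between frames, or real neighbouring compartments. Switch to line-sequential scanning, correct any bead offset, and check bleed-through with single-colour animals. If pairs persist in fixed worms after correction, they are probably real.

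Next, standardise the sample. Use one stage, such as mid-L4, the same identified neurons and one immobilisation method, and finish within 15 minutes of mounting. Fix laser power and gain with no saturated pixels, and use a pinhole of 1 Airy unit, pixels of about 80 nm and z steps of 0.2 to 0.25 µm.

Reanalyse a few existing unsaturated stacks from each session in 3D, using an automatic soma mask that excludes the nucleus. If the sessions converge, analysis was the main problem. Then plot the values against brightness, allowing for gain. A trend implicates expression or noise, and since excess RAB-7 alters endosomes, I would move to single-copy or endogenous tags before crossing in mutants, tagging RAB-7 at its N terminus. If either tag is mNeonGreen or mCherry, some spots could be tag aggregates, which lower expression may not remove. In that case, image the tag alone in these neurons at matched expression, and check that the puncta survive a swap to monomeric EYFP (A206K).

For the baseline, report the fraction of green puncta within a preset distance of a RAB-7 object, compared with randomised positions in the same cytoplasm. Image 10 to 15 animals on each of three days, treating the animal as the replicate. Once those days agree about as well as the animal scatter predicts, start the mutants, scored blind with wild type alongside in every session.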